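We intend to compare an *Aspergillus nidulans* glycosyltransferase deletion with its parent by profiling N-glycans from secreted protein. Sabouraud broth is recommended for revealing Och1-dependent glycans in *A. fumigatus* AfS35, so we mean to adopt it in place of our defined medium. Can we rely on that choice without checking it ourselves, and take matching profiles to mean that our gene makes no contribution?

The usual approach is to borrow a successful medium, but its success may belong to one gene in one strain.

Let G(m) be the enzyme-dependent glycan that the parent makes per unit of secreted protein in medium m, and B(m) the background. At equal protein input, the parent gives G(m) + B(m) and the mutant gives B(m). Their difference is G(m), so a zero describes only that medium.

For AfS35 Och1, G is detectable in Sabouraud and undetectable in minimal medium. Neither value fixes yours, so you need to measure both.

Grow your strains in both media together, estimating B from uninoculated broths. Include a constitutively complemented mutant, and accept parental peaks that vanish on deletion, are absent from blanks and return on complementation.

Two zeros are inconclusive. Peaks confined to the constitutive strain then demonstrate capability under strong expression, while no peaks there should send you to other media. Run the paired comparison first, and retain your defined medium if it reveals the difference.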